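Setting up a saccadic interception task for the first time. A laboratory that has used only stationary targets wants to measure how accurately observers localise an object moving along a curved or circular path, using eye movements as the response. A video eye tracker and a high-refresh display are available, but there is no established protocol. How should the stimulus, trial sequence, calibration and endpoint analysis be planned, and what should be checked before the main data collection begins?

Start with a 0.5° spot circling fixation at 8°, in both directions at 10, 15 and 20°/s along the path, with random starting positions and interleaved static controls. Saccades land increasingly inside the orbit as speed rises, probably reflecting saccade programming rather than perceived position.

After 500 to 1000 ms of fixation, show the motion for a random 500 to 800 ms, then extinguish fixation to cue the saccade. Blank the target at saccade onset to limit adaptation. Aim for 40 trials per condition.

Use a headrest and 13-point calibration, validating to about 0.5° each block. Measure the first saccade's endpoint, keeping short saccades. Calculate gain (amplitude divided by radius) and direction error against target position at landing, subtracting static biases. Direction error divided by angular speed gives the lead or lag in time.

Beforehand, measure display delay with a photodiode (10 ms at 20°/s is 0.2°), check for dropped frames, and inspect raw traces from three pilot observers. The 20°/s ceiling is approximate, so pilot either side of it, aiming for gain of about 0.85 or better.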